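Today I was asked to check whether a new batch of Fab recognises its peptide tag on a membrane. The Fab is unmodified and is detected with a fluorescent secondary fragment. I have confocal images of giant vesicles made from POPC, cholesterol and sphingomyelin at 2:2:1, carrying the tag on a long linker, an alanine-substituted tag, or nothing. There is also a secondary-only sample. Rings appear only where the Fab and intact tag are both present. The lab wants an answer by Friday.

My first question is whether anything besides the tag could draw this protein to the membrane. Bare, cholesterol-rich vesicles can capture Fabs that carry aromatic or similar membrane-seeking groups, even when those Fabs leave antigen-negative cells unstained. With such a conjugate, I would titrate in around 3 mol% PEG2000-lipid to stand in for the glycocalyx.

This Fab has no such group, however, and the empty vesicles show that neither it nor the secondary sticks detectably. I have no reason to remake anything.

I will pick at least 20 vesicles from each condition without looking at the antibody channel. For each, I will divide the intensity at the equatorial rim by the local background, taking 1 as no detectable binding. I will then plot the intact tag beside the mutant, empty and secondary-only controls. If the controls sit near 1 and the intact tag lies clearly above them, as the pictures suggest, I will report that the batch recognises its tag under these conditions.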